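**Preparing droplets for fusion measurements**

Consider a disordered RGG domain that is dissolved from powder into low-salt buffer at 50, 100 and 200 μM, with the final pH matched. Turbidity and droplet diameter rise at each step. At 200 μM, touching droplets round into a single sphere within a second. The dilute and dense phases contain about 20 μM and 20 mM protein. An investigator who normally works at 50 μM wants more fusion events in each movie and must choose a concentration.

Adding protein can be counterproductive when a sticky domain stalls on dissolution. Concentrated samples then contain tiny droplets that fail to merge, and turbidity may even fall. Here, the most concentrated sample has the largest droplets, and they fuse promptly. Growth is not stalled, so the investigator can raise the concentration in the usual way.

First, estimate the equilibrium droplet volume fraction from the lever rule:

φ = (C − Csat)/(Cdense − Csat)

Here C is the total concentration, Csat is the dilute-phase concentration and Cdense is the dense-phase concentration, all in the same units. At 50 μM, φ is 30/19,980, or about 0.15%. At 200 μM, it is 180/19,980, or about 0.9%. Four times the protein thus supplies six times the droplet volume, which makes encounters more frequent.

Second, choose 200 μM, since it provides the most dense phase within the range already examined. Prepare it with the same buffer, final pH and temperature as before, because each can shift the phase boundary.

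Third, load the sample into a sealed chamber with a passivated surface. Sealing limits evaporation, and passivation keeps droplets from spreading on the glass. Allow the same settling time for every sample.

Fourth, record fast enough to capture several frames during each merger. Select isolated pairs, and note their diameters and the time they take to become round.

Finally, adjust the crowding if necessary. Rearranging the rule gives C = Csat + φ(Cdense − Csat). If neighbors interfere with the analysis, for example, halving the volume fraction to 0.45% requires about 110 μM.

The calculation gives the total droplet volume, while individual diameters also depend on sample age and must be measured. If the salt, pH, construct or preparation changes, measure the two phase concentrations again and confirm that contacts still end in fusion.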